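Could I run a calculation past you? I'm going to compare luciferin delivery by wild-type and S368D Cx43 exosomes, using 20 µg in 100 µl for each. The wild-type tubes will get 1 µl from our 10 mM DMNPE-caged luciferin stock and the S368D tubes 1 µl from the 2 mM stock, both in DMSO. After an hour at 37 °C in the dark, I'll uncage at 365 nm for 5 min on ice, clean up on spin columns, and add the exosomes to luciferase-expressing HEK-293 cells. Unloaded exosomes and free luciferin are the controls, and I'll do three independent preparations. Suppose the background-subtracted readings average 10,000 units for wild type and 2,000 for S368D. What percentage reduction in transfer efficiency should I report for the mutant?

Caged luciferin diffuses across membranes, so the amount trapped after uncaging should scale roughly with the loading concentration. Your wild-type tubes get about 100 µM and your S368D tubes about 20 µM. The columns remove free luciferin, but they won't equalise what's inside. So with identical transfer, I'd expect about a fifth of the light from the mutant, and 2,000 against 10,000 is exactly that.

The arithmetic gives 80%, but I wouldn't report any reduction, because loading alone could explain it all. Dividing by concentration gives 100 units per µM for both, although that assumes linearity. Repeat using one stock, and normalise to luciferin measured in a lysed aliquot of each preparation.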